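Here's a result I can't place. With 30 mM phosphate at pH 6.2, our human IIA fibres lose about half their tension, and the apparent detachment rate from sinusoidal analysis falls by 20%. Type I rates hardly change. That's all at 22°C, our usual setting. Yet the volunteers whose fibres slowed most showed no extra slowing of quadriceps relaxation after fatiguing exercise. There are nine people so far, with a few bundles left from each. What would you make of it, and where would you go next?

My best bet is that the fibre effect is real but misleading at 22°C. Phosphate and acidosis depress tension less in warmer fibres, and at 37°C they may even quicken IIA kinetics. Acidosis probably drives your slowing by delaying ADP release.

The mismatch itself is weak evidence, since nine people need a correlation of about 0.67 to reach significance. Quadriceps relaxation also depends on calcium removal, fast fibre content and how acidic each person became.

I would go in this order:

1. Check whether donor differences exceed the scatter among each donor's fibres. If so, weight each effect by IIA area fraction and replot against relaxation, ideally electrically evoked and normalised to force.
2. Test control and fatigue solutions at 22°C and 37°C within the same fibres, aiming for four to six IIA fibres per donor. Balance the order, match ionic strength and set pH at each temperature. Most should tolerate about three minutes of activation at 37°C if you limit mechanical damage: clip onto glutaraldehyde-fixed ends, activate once at 15°C, warm in relaxing solution and oscillate by only 0.05% of fibre length. Pilot on spare tissue, checking that tension falls no more than 10% per sweep.
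3. Use any remaining bundles to test pH 6.2 and phosphate separately.

If the slowing fades or reverses with warming, temperature probably explains the mismatch. If it persists, measure pH and phosphate during the same exercise by phosphorus MRS, or calcium uptake in any frozen biopsy. Your sinusoidal measurements at fixed calcium cannot reveal slowed calcium removal.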